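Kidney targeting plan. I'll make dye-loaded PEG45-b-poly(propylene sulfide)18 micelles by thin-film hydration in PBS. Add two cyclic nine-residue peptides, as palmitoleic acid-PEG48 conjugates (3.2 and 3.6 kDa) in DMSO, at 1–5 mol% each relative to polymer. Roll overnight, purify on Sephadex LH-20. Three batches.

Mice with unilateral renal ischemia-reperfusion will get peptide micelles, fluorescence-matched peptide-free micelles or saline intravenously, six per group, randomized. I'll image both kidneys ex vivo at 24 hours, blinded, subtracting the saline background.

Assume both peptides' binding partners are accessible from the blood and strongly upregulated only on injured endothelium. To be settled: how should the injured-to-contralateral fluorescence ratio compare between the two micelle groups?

The injured-to-contralateral ratio should be higher with peptide micelles, although the size of the gain can't be predicted from this design.

The PEG48 spacer is about as long as the PEG45 corona, so the peptides should sit near its outer surface, where several can engage endothelium at once. Their partners are reachable from blood and upregulated only on the injured side, so binding adds mainly to the numerator. Single-chain lipid anchors can transfer to albumin, which would reduce the gain, but endothelial binding can begin on the first passes through the kidney.

Peptide-free micelles will probably also give a ratio above one, because injured vessels leak and inflammatory cells take up particles. Could that be mistaken for targeting? Both groups have the same injury and carrier, with randomized allocation, so passive accumulation raises the baseline for both. Taking the ratio within each mouse also largely cancels differences in dose and brightness.

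The measure of targeting is therefore how far the peptide group's ratio exceeds the peptide-free group's.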